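Someone reading a DNA footprint would expect a thymine substitute to leave a gap in lanes cut at guanine. However, aminoallyl-dU is cleaved too, by an unknown mechanism, and its bands mimic exposed guanines. In general, a method that acts on an unexpected target can add signal that looks authentic.

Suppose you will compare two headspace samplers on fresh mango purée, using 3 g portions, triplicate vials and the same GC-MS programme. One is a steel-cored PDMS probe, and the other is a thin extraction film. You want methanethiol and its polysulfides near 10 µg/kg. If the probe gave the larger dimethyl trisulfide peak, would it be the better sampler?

Ranking by signal assumes that neither device makes what it detects, which is unsafe with a reactive precursor present.

| Role | Footprint | Mango |
|---|---|---|
| Susceptible material | Aminoallyl-dU | Methanethiol |
| Unplanned change | Cleavage | Possibly oxidation on steel |
| Overcounted item | Exposed guanine | Trisulfide |

You could therefore choose the device that distorts the sample most.

**What to know:** A bigger polysulfide peak need not mean better recovery. Steel-cored probes, including carbon-containing ones, can fail to detect methanethiol and may inflate such peaks. Findings differ among laboratories.

**What to do:** Pair the film with one glass-jacketed PDMS stir bar for added capacity. Expose both to static headspace for 150 minutes at 40 °C and desorb them together. Judge pair and probe with a 10 µg/kg spike of methanethiol alone, which should raise only the thiol peak.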